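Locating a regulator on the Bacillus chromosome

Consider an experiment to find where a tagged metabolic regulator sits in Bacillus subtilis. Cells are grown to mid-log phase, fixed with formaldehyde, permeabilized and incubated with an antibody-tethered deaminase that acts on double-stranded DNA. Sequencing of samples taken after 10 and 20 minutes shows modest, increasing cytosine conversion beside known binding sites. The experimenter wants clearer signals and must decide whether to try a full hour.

A longer treatment is appropriate here. Exposure time needs special care in living cultures that express a regulator–deaminase fusion, because the edited share can crest early and then shrink, apparently as fitter cells take over. These cells were fixed before they met the enzyme. They cannot divide, and differences in growth cannot alter their proportions.

Conversion should therefore climb until accessible cytosines or enzyme activity run out. Treat for the full hour, process a no-antibody sample alongside, and identify sites by their excess conversion over that control.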